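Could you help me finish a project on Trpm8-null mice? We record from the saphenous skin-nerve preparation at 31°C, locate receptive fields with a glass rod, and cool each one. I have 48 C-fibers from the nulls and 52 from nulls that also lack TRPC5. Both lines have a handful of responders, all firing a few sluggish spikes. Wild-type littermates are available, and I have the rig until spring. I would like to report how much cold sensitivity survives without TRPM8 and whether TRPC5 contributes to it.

A fiber class that never appears among n units can still make up about 3/n of the population. With about 50 units per line, that is 6%, and a few vigorous fibers can carry much of the remaining cold signal. They can escape your sample even if they respond to the rod. Your lines could therefore share their weak responders and differ in their strong ones.

Add a separate ice search in both mutants and the wild types.

1. Raise the bath to 33–35°C and increase flow for quick rewarming. Your 31°C baseline may hide fibers with thresholds near that temperature.
2. Split filaments until each has C-fiber activity and one to five mechanical fields. Use those to set the gain for small spikes.
3. Move a 1 cm³ ice cube slowly just above the corium, never touching it. Listen for immediate, brisk firing that ends soon after withdrawal.
4. Ring the spot, confirm a single unit, let it rewarm, and cool to about 7°C over 60 seconds.
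5. Test mechanical sensitivity, because ice finds both nociceptors and pure thermoreceptors.
6. Log all filaments, including negative and multi-unit ones. Incidence is positive filaments divided by filaments tested. Allow at least 100 per knockout line, since positives may be only a few percent.

Calculate the percentage of responders from rod-found units alone, cooling every one, because ice favors strong responders. Collect rod-found units at the new baseline too, so that holding temperature cannot explain a difference between searches.

Plot spike count, peak rate, threshold and static fraction by search method before pooling. Static fraction is near-plateau spikes divided by all spikes, with the window taken from your temperature trace, perhaps seconds 16–60.

Call a class depleted only after comparable search effort. Counts this small are only suggestive, so confirm any TRPC5 dependence pharmacologically.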